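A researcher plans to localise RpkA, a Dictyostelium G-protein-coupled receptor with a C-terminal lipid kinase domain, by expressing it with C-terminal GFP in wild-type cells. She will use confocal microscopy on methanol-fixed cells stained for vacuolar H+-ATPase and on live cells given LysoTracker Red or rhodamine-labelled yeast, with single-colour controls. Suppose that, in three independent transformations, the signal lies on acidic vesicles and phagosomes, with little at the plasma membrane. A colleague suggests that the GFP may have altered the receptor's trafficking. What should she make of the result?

C-terminal GFP tagging became routine on proteins whose folding and targeting do not require a free C-terminus. It can mislead when it masks a terminal sorting signal, such as a PDZ-binding motif. In RpkA, the tag follows a large cytosolic kinase domain, well away from the membrane-spanning region, and nothing given suggests such a signal. The Dictyostelium receptor cAR1 also reaches the plasma membrane with C-terminal GFP, so the tag does not generally internalise receptors in these cells.

To explain the result, tagging or overexpression would have to redirect nearly all of a surface receptor. Misfolding would more typically cause endoplasmic reticulum retention, while disposal would deliver GFP into vesicle lumens, where acidity dims it. Membrane rims in live cells would argue against disposal. Agreement between live and fixed cells makes a fixation artefact unlikely, although independent transformations cannot exclude a tag effect because they share the construct.

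She should therefore report that RpkA-GFP resides mainly on acidic endosomal compartments and phagosomes, and take this as the likely location of native RpkA, a plausible site for a phosphoinositide kinase domain. Rescue of an rpkA-null strain or a small alternative tag would strengthen the conclusion, but the colleague's suggestion does not overturn it.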